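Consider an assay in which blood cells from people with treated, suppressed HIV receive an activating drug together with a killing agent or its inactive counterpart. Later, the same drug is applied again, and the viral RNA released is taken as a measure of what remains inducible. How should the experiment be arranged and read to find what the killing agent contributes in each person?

Released RNA equals the number of responding cells times their average output. With indolactam, pretreatment alone reduces that product in roughly half of donors, conceivably by removing responsive cells or blunting them. Other activators need checking for the same behavior.

Write the vehicle-pretreated readout as V, the drug-only readout as D, the drug-plus-control readout as C, and the drug-plus-active readout as T. Then T/V = (D/V) × (C/D) × (T/C).

Only the last factor belongs specifically to the killing agent, so T/V overstates its contribution when the other factors lower the signal. Measuring T/C alone leaves any fall in D/V unseen. Each donor therefore needs all four arms, replicated and re-stimulated alike, with results grouped by whether D falls below V.

An expected fractional reduction r produces a gap of r × C. As C shrinks, that gap can disappear into noise. If it is too small to resolve, declare a null inconclusive. Otherwise, however far D fell, adopt T/C as the agent's added effect on inducible RNA for that regimen.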